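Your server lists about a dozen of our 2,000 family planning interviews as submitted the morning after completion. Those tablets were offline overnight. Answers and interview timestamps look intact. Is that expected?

Yes, that's expected. Offline tablets store completed interviews and upload them when they reconnect, so the submission time just shows when the server received them. Keep those records, and use the interview timestamps for fieldwork dates and durations.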